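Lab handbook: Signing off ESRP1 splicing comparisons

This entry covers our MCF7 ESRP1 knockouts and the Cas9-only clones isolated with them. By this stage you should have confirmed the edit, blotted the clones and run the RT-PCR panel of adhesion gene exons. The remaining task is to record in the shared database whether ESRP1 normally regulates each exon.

1. Reblot the controls beside full, half, quarter and eighth loads of parental MCF7 lysate, with a loading marker. Selected clones may retain a band and basic function despite losing most of their protein. The frequency is unknown, so check each one.

2. Run the panel on controls approaching parental ESRP1, alongside parental and knockout cells. A weak control may reveal only exons that need very little protein.

3. Enter unchanged exons as "unresolved" whenever control abundance is low or unmeasured, because that comparison has not established what normal amounts do.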